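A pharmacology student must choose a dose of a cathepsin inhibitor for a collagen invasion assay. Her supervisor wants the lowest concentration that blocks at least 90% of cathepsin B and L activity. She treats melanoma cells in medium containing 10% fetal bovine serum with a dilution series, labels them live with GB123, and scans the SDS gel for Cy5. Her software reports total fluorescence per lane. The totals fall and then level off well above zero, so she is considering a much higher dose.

**Question 1. Does the plateau show that active cathepsin remains?**

No. Non-quenched Cy5 probes such as GB123 can label serum albumin independently of the warhead, and the signal survives electrophoresis in SDS. She should expect a strong band near 66 kDa that a cathepsin inhibitor will not remove. If the uninhibited lane contains cathepsin signal C and albumin signal A, apparent inhibition equals true inhibition multiplied by C/(C + A). Were the two signals equal, complete inhibition would look like only half. Raising the dose would then add off-target risk without ever reaching her goal.

**Question 2. How should she establish which bands to use?**

She should pretreat cells for one hour with 50 µM JPM-OEt or 0.1% DMSO, then label for four hours with 1 µM GB123 or its nonreactive amide analog GB125. She should include a vehicle-only sample and scan the entire gel.

Vehicle alone should be essentially blank. GB123 should show albumin plus cathepsins B and L at roughly 24–35 kDa. GB125 should show strong albumin alone, which is no reason to suspect contamination. A band qualifies only if JPM-OEt suppresses it, showing dependence on activity, and GB125 fails to label it, showing dependence on the warhead. Any cathepsin-sized band in the GB125 lane needs investigation before scoring.

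**Question 3. How does she get from those bands to a dose?**

She should measure each qualifying band, subtract local background and correct for loading. At each concentration, percent inhibition is 100 × (1 − treated band/uninhibited band). She then chooses the lowest concentration at which both enzymes reach 90% across replicates.

She should not apply a standard albumin correction, because the evidence is qualitative and no general ratio is established. Her own gel must show its contribution. Quenched GB119 would give much weaker albumin labeling, but it may miss cathepsin B, which her decision requires.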